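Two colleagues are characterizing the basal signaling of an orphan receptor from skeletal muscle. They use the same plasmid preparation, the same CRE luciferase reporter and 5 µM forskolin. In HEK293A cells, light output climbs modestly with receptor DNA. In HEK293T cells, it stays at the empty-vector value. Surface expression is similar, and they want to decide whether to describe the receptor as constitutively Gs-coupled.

Start with what generates the light. For small effects, write the receptor-to-vector luminescence ratio as

F ≈ 1 + x[S(B) − I(B)].

Here x is receptor abundance, and S and I are its fractional Gs and Gi effects per unit at background cyclase activity B. Added stimulation stands out when B is low, whereas inhibition is easier to see when B is high.

A DNA titration measures only the slope, S − I. A positive slope therefore permits some Gi activity, and a zero slope permits plenty of both. Since equal forskolin does not give equal B in different lines, both colleagues could be right.

To shift the balance, calibrate forskolin in each line and titrate receptor at zero, submaximal and high concentrations, beginning around 0, 5 and 50 µM. Always match the vector's line, treatment and total DNA. A slope that changes sign suggests both terms exist.

To isolate them, use submaximal forskolin and look for a positive slope after pertussis toxin uncouples Gi/o, then a negative slope in Gαs/olf knockouts. Check that the knockouts still respond to forskolin, validate both manipulations with known constitutive receptors, and confirm the assignment by G-protein dissociation BRET.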